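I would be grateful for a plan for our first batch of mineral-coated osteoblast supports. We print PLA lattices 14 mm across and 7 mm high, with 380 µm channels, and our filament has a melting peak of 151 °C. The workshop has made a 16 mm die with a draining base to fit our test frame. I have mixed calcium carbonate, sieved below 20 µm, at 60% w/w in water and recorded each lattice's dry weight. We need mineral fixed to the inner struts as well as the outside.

Most people would lower the crosshead gently, at a few millimetres per minute, but in a draining die this puts little mineral inside. The load still climbs and water still comes out, so the run looks successful. Probably the slurry dewaters and stops flowing before it has entered the channels, however roomy they are. Build your plan around a fast stroke.

First, compress a spare lattice to find its yield load, and set your target below that. Your bore area is about 200 mm², so each 1000 N gives a nominal pressure of about 5 MPa. Partial dewatering is all you need.

Next, load a lattice with about 2 mL of slurry. Use displacement control at 150 mm/min, with no slow final approach, and stop at the target force. Rehearse on a spare. If the frame overshoots, trigger the stop at a lower load and keep the speed.

Transfer the lattice to the oven still packed in its powder, which holds the struts in shape. Start with 156 °C for 45 minutes, since longer heating shrinks the channels further. Let it cool, sonicate it in water for half an hour, and dry it thoroughly.

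Then calculate coating fraction as (final mass − initial mass) / final mass, looking for about 6–8%. Thickness is (initial channel width − final channel width) / 2, typically 10–30 µm. Cut through a lattice to inspect the inner struts, and threshold electron micrographs, on which mineral should cover roughly 60% of the surface. Should it look bare, verify the crosshead speed first.

Finally, confirm the setting for your die before committing the batch. The speed advice rests on limited observations in one system, and its mechanism is unconfirmed. Hold force and heating constant, try speeds below, within and above 100–200 mm/min, and adopt one on the plateau of mass gain.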